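Sample a different portion and you may report a difference that the whole never had. I've been reading about strips that separate blood: the plasma looks uniform, yet protein recovery is highest beside the red cells, for unknown reasons. Cutting closer would make the same donor seem richer in protein. Now for my caribou.

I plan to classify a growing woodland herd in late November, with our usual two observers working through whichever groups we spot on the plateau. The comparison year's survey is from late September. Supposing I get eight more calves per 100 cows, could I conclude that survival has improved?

My two samples needn't cover the same portion of the herd, and any average leans toward whoever is newly included. The date picks my animals as the cut picks the plasma. If November reveals more mothers, I could announce an imaginary improvement.

Autumn ratios can indeed rise despite calf deaths, possibly because mothers rejoin groups late. In growing herds, two months might add roughly 10 to 30 calves per 100 cows, on evidence from one region. Unable to recut a survey, I'll fit ratio against day and year for past growth periods, then subtract 60 days' worth of slope at both confidence limits. If timing and sampling error could cover eight calves, I'll report that improvement is not established.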